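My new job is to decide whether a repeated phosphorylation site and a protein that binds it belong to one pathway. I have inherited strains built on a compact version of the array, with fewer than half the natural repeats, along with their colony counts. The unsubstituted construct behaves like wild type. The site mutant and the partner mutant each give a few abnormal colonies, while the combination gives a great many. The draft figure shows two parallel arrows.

Before I keep those arrows, I should list everything that differs from wild type: the site, the partner and the array length. This is a triple mutant. The healthy control only tells me that shortening is tolerated when everything else works. Even a site mutant that behaved alike at both lengths would leave the question open, because extra repeats might buffer only the combined defect.

I will order a synthetic native-length array with every repeat substituted and put it at the endogenous locus. Then I will score all eight combinations of length, site and partner in biological replicates. The short, unsubstituted array with the mutant partner will show whether truncation alone drives the interaction.

At each length, with single-mutant frequencies a and b and negligible background, independence predicts a + b − ab and epistasis about max(a, b). Low frequencies may blur that distinction, so I will report uncertainty.

Native length decides the figure. Epistasis there supports one pathway, while persistent synergy makes two more plausible without proving it. Evidence for such reversals is thin, so only building the strain will tell me.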